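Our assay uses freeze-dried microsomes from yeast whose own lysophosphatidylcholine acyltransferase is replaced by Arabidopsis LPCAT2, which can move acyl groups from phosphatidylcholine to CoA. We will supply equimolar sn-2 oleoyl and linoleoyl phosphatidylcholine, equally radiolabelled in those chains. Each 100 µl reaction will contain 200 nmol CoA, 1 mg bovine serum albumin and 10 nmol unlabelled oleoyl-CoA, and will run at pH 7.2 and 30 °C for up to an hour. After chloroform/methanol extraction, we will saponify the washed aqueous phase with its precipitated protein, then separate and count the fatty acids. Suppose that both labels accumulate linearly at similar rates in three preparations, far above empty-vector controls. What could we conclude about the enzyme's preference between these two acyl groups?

Your readout depends on label in the aqueous phase really representing acyl-CoA. Phosphatidylcholine and free fatty acids go predominantly into chloroform, whereas long-chain acyl-CoA stays in the aqueous phase or with the precipitated protein. Because you saponify those together, any difference in how the two thioesters bind albumin should not bias recovery. Washing limits lipid carryover, and the low empty-vector signal would rule out carryover or yeast enzymes as the main source of counts.

The unlabelled oleoyl-CoA looks asymmetric, since it matches only one of your products. However, you are counting radioactivity, and adding cold molecules does not remove counts. The pool acts as a trap, supplying acyl groups to refill the lysophosphatidylcholine so that labelled products are less likely to be used again. It competes with both labelled thioesters. If either were returning to phosphatidylcholine fast enough to matter, its accumulation would bend towards a plateau as its concentration rose. Linear time courses argue against that, and against serious substrate depletion.

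The microsomes also bring their own phosphatidylcholine, including oleoyl species, and exchange will generate more. Those molecules compete for the enzyme and lower the absolute labelled rates. Yet each labelled molecule's chance of reacting still depends on how well the enzyme handles it, and both labelled substrates face the same competitors. With equal amounts and equal specific radioactivity, the ratio of counts therefore estimates their relative specificity. Nor should one label turn into the other, since baker's yeast lacks the desaturase that converts oleate to linoleate.

You could reasonably conclude that LPCAT2 shows little or no preference between oleoyl and linoleoyl groups when transferring them from the sn-2 position of phosphatidylcholine to CoA under these conditions. I would be fairly confident in that reading, with the scatter among your three preparations setting how small a difference you could have detected. The large excess of CoA helps drive this direction of the reaction without favouring either chain, so the assay supports the comparison as it stands.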